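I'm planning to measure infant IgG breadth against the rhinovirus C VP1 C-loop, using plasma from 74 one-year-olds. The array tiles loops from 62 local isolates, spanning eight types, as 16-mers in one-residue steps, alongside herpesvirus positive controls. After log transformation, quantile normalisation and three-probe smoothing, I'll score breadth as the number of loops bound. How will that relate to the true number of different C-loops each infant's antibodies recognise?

An antibody binding a linear peptide usually depends on a core of roughly five to eight residues, so it can light up any 16-mer containing that core, whichever isolate it came from. Your 62 isolates cover only eight types, about eight isolates per type on average, and loops within a type are likely to be identical or nearly so. One antibody specificity could therefore score many times.

That means your count will generally overstate the number of different loops recognised, and by an uneven factor. If one type contributed 20 isolates, an infant recognising only that type could score 20, while another recognising three types with two isolates each would score six. Even the ranking could reverse, and neither normalisation nor smoothing removes that duplication.

I'd collapse identical loop sequences before scoring, group close variants, and report the number of types bound out of eight alongside the distinct sequences bound. That measures breadth against linear epitopes in your panel. Separating one cross-reactive antibody population from several type-specific ones would take peptide competition.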